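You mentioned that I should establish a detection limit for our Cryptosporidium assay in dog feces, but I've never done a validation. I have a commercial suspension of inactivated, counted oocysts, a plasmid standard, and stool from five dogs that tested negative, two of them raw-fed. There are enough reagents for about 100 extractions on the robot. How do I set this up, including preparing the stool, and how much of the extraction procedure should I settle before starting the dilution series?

Settle the whole procedure first, because the limit only applies to the method you tested. Fix stool mass, any prewash, oocyst disruption, robot program, elution volume, template volume and positivity rule. I'd start with 200 mg, bead beating, a 100 µL elution and 5 µL per PCR, with an internal control.

1. Run tenfold plasmid dilutions down to about one copy per reaction, aiming for 90 to 110% efficiency. This checks the PCR without using extractions.
2. Use 10 extractions to test each dog unspiked and with about 1,000 oocysts, checking for background, poor recovery and inhibition (control DNA over one cycle later in extract than in water). Raw-fed stool can behave differently and carry parasite DNA from food.
3. Allow 12 for settling lysis, such as comparing two beating times. If extracts are inhibited, use five more to try removing lipids before lysis. In a fume hood and resistant tubes, vortex spiked stool with 1 mL of 2:1 chloroform:methanol per 100 mg, spin, discard both liquid phases and dry all solids at 40°C. This can help with cat feces but is unproven in dogs, so keep it only if inhibition falls and the oocysts amplify at least as early. Then lock the protocol.
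4. Pool equal weights of the confirmed negatives, mix thoroughly with a measured minimum of water, and freeze aliquots equivalent to 200 mg of stool. Keep any unusually inhibitory stool separate, and save some from each dog.
5. Spike each aliquot individually before any wash or lysis, since oocysts mix poorly through bulk stool. Dilute them freshly in PBS with 0.01% Tween 20, vortexing before each transfer.
6. Spend 15 finding the range, with triplicates at 1, 10, 100, 1,000 and 10,000 oocysts per aliquot.
7. Use 24 for eight replicates at three levels, about threefold apart, around where detection starts failing.
8. Confirm the lowest consistently positive level with 20 fresh extractions over three days, four per dog. You want at least 19 positives.

That leaves 19 for blanks and repeats, or 14 if you try the wash. If confirmation fails, go up threefold and repeat with what remains. Report the confirmed level per gram of original stool, so 20 oocysts in 200 mg is 100 per gram.

Before starting, ask the supplier how the oocysts were inactivated. Formalin can damage DNA and make your limit look worse, while heat or freezing can weaken the walls and flatter your lysis. State the treatment alongside your result.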